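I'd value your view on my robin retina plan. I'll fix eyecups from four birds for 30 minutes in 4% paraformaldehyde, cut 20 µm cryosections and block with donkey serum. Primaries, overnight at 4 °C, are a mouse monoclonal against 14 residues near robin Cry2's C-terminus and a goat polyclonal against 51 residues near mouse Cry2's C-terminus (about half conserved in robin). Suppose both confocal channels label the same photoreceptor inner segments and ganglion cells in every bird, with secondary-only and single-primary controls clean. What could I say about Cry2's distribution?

The strength of this design depends on whether the two antibodies could agree for a reason other than Cry2. They come from different hosts and were raised against different immunogens, and the clean controls argue against autofluorescence, direct secondary binding and channel bleed-through. That leaves the specificity of the primaries.

One possibility is that they recognise Cry1a or Cry4a, which also occur in bird retina. Cryptochromes share a conserved photolyase-like core, so this would be a serious concern for antibodies against that region. Their C-terminal tails, however, diverge strongly. To produce a false match, both antibodies would have to bind another protein well enough to label the same structures in both cell populations. Their target regions may overlap, so they are not necessarily fully independent, but a shared error remains unlikely. Aligning both immunogens with robin Cry1a and Cry4a is a quick way to confirm the expected lack of similarity.

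The goat antibody might also recognise robin Cry2 poorly, given only half conservation. Yet a polyclonal needs just one or a few retained epitopes, for which roughly 25 conserved residues can suffice. Poor recognition would most likely give weak or unrelated staining, and would hardly reproduce the pattern of a robin-specific monoclonal in four birds.

The result would therefore be good evidence that Cry2 protein is present in robin photoreceptor inner segments and ganglion cells, in the regions and at the time of day sampled. A suitable statement is that two separately raised C-terminal antibodies consistently localised Cry2 immunoreactivity to these sites. Unlabelled cells could still contain amounts below detection, identifying the photoreceptor subtypes would need markers, and location alone would not establish a circadian or magnetosensory role.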